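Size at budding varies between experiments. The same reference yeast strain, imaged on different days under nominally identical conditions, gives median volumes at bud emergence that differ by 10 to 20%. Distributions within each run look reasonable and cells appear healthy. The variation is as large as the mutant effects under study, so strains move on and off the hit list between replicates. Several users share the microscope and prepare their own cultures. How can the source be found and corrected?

The likeliest source is culture history. Yeast size responds to nutrients and density, and cells take several generations to recover from saturation, so users who dilute and harvest differently get different sizes from healthy cultures. Next comes focus or segmentation, since a 5% error in diameter becomes about 16% in volume. Medium batch, stage temperature and the proportion of mothers scored are the other candidates.

Start with the existing data. Reanalyse every run with one pipeline, restricted to daughters budding for the first time, and check the objective, binning and pixel size. Plot the reference median against user, harvest density, medium batch and doubling time. Size shifts accompanied by changes in growth rate or G1 duration suggest biology, while shifts with both unchanged suggest measurement.

Then have each user prepare the reference as usual and let one person image all the cultures in one session. Also have each user set up the microscope and image a single shared culture. Differences in the first test implicate preparation, and differences in the second implicate imaging. If neither varies, log temperature at the sample and image beads of about 5 µm across several days. A Coulter counter, if available, gives an independent check on the cultures.

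For preparation, adopt one protocol. Use fresh streaks from frozen stock, a shared batch of filter sterilised medium, and at least ten generations of exponential growth, harvesting at OD600 0.1 to 0.3. Setting up several overnight dilutions makes this easy to hit. For imaging, save a common configuration, fix the focus offset and prewarm the enclosure for an hour.

Some daily variation will remain, so include the reference in every run and express each mutant relative to it. Use at least three independent days, treating day as a block and cultures as the replicates. If the ratios still wander, mix a fluorescently marked reference into each sample so that both strains share the same medium and focus.

If you are looking for Start regulators and have movies, score hits on daughters' G1 duration at matched birth size. Slower growth alone makes daughters bud smaller but barely changes that timing, at least for doubling times of roughly 85 to 125 minutes. Check first that the reference's curves of G1 duration against birth size coincide across days.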